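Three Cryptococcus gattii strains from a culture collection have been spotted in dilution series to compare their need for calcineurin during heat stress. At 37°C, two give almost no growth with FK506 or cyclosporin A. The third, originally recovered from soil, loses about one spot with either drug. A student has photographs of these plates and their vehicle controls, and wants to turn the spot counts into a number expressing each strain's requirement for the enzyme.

Let G(a) be growth when a fraction a of calcineurin activity remains. Dependence is D = G(1)/G(0). A drug leaving residual activity r instead measures E = G(1)/G(r). If growth rises with activity and off-target toxicity is negligible, G(r) ≥ G(0), so E ≤ D.

The value of r depends on entry, efflux, and the supply of FKBP12 for FK506 or cyclophilin A for cyclosporin A. These are properties of each strain. Thus r can be near zero in two strains yet substantial for both drugs in the third. Two agreeing lower bounds are still lower bounds, so expect deletion to cost the soil strain more than one spot. The procedure follows from this.

1. Set a to zero with two independent catalytic subunit deletions per strain, preferably complemented at the native locus, as ectopic rescue can be partial.
2. Plate fivefold series of mutants and parents on vehicle, FK506 at 1 µg/mL, and cyclosporin A at 100 µg/mL. Allow 48 hours at 24°C and 37°C.
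3. Estimate D from the vehicle plates. If the mutant trails its parent by n spots at 37°C and m at 24°C, D is roughly 5^n and its heat-specific part roughly 5^(n−m).
4. Test whether G(0) < G(r) by comparing untreated mutant with treated parent. That inequality suggests residual activity. Drug effects on the mutant itself suggest additional targets, particularly for FK506.
5. Compare D among strains, since it can vary alongside r.
6. Because absent growth can mean arrest or death, give the heated plates 48 hours at 24°C and look for recovery.
7. Because G also depends on culture conditions, repeat the ranking in triplicate shaken broth at both temperatures for up to 96 hours. A mutant's lead on agar may disappear, exposing a second underestimate.

Experimental support is narrow, and the reasons for incomplete inhibition remain untested. With r unknown, D has to be measured directly.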